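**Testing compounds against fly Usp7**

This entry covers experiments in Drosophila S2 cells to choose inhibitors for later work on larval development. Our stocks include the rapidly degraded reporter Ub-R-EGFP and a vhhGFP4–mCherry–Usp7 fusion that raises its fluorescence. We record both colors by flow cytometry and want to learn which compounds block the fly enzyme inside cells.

The customary nanobody-only control underestimates background, because tightly tethered enzyme can protect EGFP even when fully inhibited.

1. Make a catalytically dead fusion, since this reveals the true background.
2. Introduce R35Q into vhhGFP4, because weaker binding reduces passive protection while preserving useful recruitment.
3. Compare active, dead and enzyme-free constructs at equal mCherry, since expression also affects brightness.
4. Test compounds only when active is bright and dead is dim. This check matters because the evidence comes from truncated USP7 and USP28 in human 293T cells, and flies may differ.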